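Immunologists culture mixed blood cells in low oxygen to learn how it weakens natural killer cells. On day three, interferon production is below that of controls. By day seven it is above, probably because the controls divide and lose output. Cultures keep changing while you wait, and waiting can cost you the effect.

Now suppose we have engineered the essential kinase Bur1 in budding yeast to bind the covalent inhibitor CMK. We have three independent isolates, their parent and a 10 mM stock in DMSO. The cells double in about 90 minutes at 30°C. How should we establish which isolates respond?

Any growth test takes generations, and over so long an interval, compensation can bury an early difference. Our drug corresponds to low oxygen, and an overnight growth curve to the week's culture. Here, though, the treated cells do the changing. In liquid, inhibition can fade within about one cell cycle, probably as new kinase appears and free drug dwindles. You could discard a good isolate.

Growth can't be scored in minutes, so change the format. Spot threefold dilutions of isolates and parent on agar with 10 µM CMK, where inhibition can last for days, and on 0.1% DMSO. After two to three days, a responsive isolate should grow well only on DMSO, and the parent on both. Labs differ on the fading, so check yours: add 20 µM to liquid culture and blot substrate phosphorylation at zero, 15 and 90 minutes.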